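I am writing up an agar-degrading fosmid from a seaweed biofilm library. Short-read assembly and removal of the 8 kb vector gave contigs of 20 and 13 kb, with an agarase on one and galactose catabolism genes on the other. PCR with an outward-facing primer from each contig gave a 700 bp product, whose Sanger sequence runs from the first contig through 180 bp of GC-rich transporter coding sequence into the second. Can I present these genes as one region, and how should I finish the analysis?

Yes, you can. Two contigs from one fosmid call for caution when nothing connects them, because they may be separate inserts lying between two vector copies that short-read assembly has merged. Your Sanger sequence, however, passes directly from one contig into the other with no vector between them. You have an ordinary insert whose assembly broke, plausibly because the GC-rich stretch was poorly covered. Long reads and a diagnostic digest are unnecessary for this question.

Merge the contigs with the Sanger sequence, using the overlaps to fix their order and orientation. Map the short reads back to correct any base errors, and inspect the trace wherever their coverage is low. Then annotate the roughly 33 kb sequence as a whole, checking the transporter's reading frame across the join, and assign taxonomy from the full insert.

You can report the agarase and galactose genes as physically linked, noting that one gap was closed by PCR and sequencing. To show that this agarase causes the activity, express it separately as you normally would.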